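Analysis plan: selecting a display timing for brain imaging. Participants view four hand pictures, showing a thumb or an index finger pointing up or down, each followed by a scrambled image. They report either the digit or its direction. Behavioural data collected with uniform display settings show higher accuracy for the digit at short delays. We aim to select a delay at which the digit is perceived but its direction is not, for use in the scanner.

Timing selection will wait until the pictures are equally detectable. If thumbs disappear more often, participants can answer "thumb" on seeing nothing, creating an apparent dissociation despite uniform settings.

We will therefore run a present/absent pilot with 50% blanks, estimating d′ = z(hit rate) − z(false-alarm rate) per participant, picture and delay. Each picture's contrast will be adjusted until detection agrees at intermediate delays. Both judgements will then be repeated with those contrasts, and a scanning delay will be chosen only if the digit advantage persists.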